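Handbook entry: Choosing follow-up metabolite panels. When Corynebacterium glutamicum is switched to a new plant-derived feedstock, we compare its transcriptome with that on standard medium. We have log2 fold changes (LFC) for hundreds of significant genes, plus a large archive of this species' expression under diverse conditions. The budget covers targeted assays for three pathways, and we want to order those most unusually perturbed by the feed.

1. Estimate plasticity from the archive as each gene's log-expression standard deviation, corrected for its mean. Raw LFC would steer spending toward pathways that fluctuate everywhere.
2. If |LFC| increases with plasticity, fit log10|LFC| against log10(plasticity) by LOESS for each direction, to establish expected responses.
3. Run enrichment on sign(LFC) × (10^e + 10^m), with e the residual and m the direction's mean fit, so constrained pathways can surface.
4. Choose panels from the leading pathways, recording unadjusted ranks alongside. These picks remain provisional until the assays confirm them.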